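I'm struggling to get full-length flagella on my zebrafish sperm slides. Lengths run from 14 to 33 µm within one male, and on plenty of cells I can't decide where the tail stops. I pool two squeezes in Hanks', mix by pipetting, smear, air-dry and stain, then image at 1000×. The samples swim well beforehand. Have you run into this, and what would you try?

My best bet is that the tails are breaking during preparation, with faint staining hiding the ends of others. Zebrafish flagella are roughly 30 µm long, so your upper values are plausible and the 14 µm ones are probably incomplete. I'd fix the cells in suspension and measure them wet, which avoids both smearing and drying.

Collect into cold Hanks' at about 300 mOsm/kg and mix by gentle flicking, using a wide-bore tip for transfers. Add an equal volume of 4% paraformaldehyde in PBS and leave it for 15 to 30 minutes, without centrifuging. Put about 5 µL under a 22 mm coverslip, seal the edges and let the cells settle, ideally on a poly-L-lysine slide so the tails lie flat. Use phase contrast or dark-field at 400×, which gives enough resolution for length and keeps more of the tail in focus than 1000×.

To find the cause, split one sample into your usual smear, a gently mixed wet mount and a wet mount pipetted as usual. Measure about 30 cells from each. Short tails only on the smear point to spreading, drying or staining, while short tails in the pipetted mount too point to shear. Blunt ends and loose fragments mean breakage, whereas tails that fade away mean poor contrast. Loops or coiled tips suggest osmotic damage, so check the Hanks' and dry the fish well before squeezing.

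If you only have bright-field, let a drop of fixed cells dry on a coated slide without spreading it, rinse off the salts gently and stain with Coomassie blue or Rose Bengal. If you've been using Diff-Quik or plain eosin, I'd change stain rather than stain longer, since in Russian sturgeon extra time swells the heads and still leaves the tails faint. Spermac shows both clearly in that species, so it's another option (5 minutes in its fixative, 15 minutes drying at 37 °C, then 1 minute each in A, B and C, washing in tap water after each). Zebrafish may respond differently, so first check a few slides for visible tips and compare the heads with unstained cells.

Trace 20 to 30 cells per male with the segmented line tool in Fiji, always starting from the same landmark. Accept cells on whether the tip is clearly visible, never on length, and record how many you reject. A few focal planes per cell will often recover a tip that seemed to vanish.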